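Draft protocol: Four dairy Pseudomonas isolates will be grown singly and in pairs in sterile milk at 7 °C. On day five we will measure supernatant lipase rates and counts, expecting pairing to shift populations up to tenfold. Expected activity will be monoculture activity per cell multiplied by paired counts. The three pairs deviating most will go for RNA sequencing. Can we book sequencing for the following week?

Comments: The booking depends on a shortlist that treats each cell's contribution as constant while cell numbers change greatly. If total production tops out, that assumption generates its biggest discrepancies wherever abundance shifts most, even if the neighbours affect nothing but growth.

Soil bacterial amylases can top out in this way. For your lipases it is only a suspicion, but if it holds, outcompeted isolates will look induced and flourishing ones repressed. You would pay to sequence interactions created by the arithmetic. Allow time to test for saturation before booking:

1. Confirm that lipase rates add in mixed supernatants, allowing for dilution. If proteases destroy a partner's enzyme, this approach won't apply.
2. Grow every isolate alone to final densities covering its single and paired counts, keeping starting milk fat and the five-day harvest constant.
3. Fit rate against density with both a proportional line and a saturating curve. Retain per-cell scaling only where proportionality holds.
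4. Sum the fitted contributions at the paired counts. Sum them at monoculture counts too, and check that baseline against the plain sum of measured monoculture rates.
5. Report expectation minus baseline as the population effect, and observation minus expectation as the apparent secretion change. Book sequencing for pairs whose second term exceeds its propagated error.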